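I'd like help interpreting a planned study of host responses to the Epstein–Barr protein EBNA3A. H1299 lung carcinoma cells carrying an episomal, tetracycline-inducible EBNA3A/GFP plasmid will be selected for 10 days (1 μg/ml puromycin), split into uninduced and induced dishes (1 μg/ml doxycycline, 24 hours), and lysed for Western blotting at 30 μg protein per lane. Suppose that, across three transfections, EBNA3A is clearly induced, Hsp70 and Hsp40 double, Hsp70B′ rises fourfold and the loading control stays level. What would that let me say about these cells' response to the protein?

If attributing this result to EBNA3A proved wrong, the fault would most likely lie in the induction step, where doxycycline, GFP and EBNA3A arrive together. Neither uninduced dishes nor a level loading control can separate them.

Doxycycline can inhibit mitochondrial translation, but it would have to provoke a cytosolic heat-shock response strong enough to double Hsp70 and quadruple Hsp70B′. That is unlikely at 1 μg/ml for 24 hours. GFP adds some folding load, but it is generally well tolerated and is a less likely cause than a large, partly disordered viral protein. Puromycin generates truncated proteins that can induce chaperones, but both sets of dishes come from the same resistant population, so selection should not create the difference.

The result would therefore support the conclusion that inducing EBNA3A raises Hsp70, Hsp40 and especially the stress-inducible Hsp70B′ in H1299 cells within 24 hours, consistent with a heat-shock-type response. A doxycycline-treated GFP-only line would tighten that attribution. The blots would leave open whether EBNA3A acts through transcriptional regulation or its own folding burden, and whether the same response occurs at the levels found in latently infected B cells.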